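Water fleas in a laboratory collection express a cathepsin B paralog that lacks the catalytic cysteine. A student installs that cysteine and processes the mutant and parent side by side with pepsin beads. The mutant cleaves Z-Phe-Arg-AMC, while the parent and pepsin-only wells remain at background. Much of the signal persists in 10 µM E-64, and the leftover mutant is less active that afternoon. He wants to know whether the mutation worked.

**1. Does the E-64 result mean that another protease made the signal?**

It does not establish that. The paralog's other substitutions may spoil inhibitor or probe binding while permitting catalysis. A shared contaminant should appear in the matched parent too, so the quiet parent favors rescue. Resistance is sparsely documented and unexplained, and an independent preparation will help rule out contamination of this one batch.

**2. What should he change after seeing the afternoon decline?**

He should suspect self-digestion and minimize handling time. A closely spaced activation series at pH 4 and room temperature will locate the peak, possibly only minutes in. He should stop there with 10 µM pepstatin A, pellet the beads and measure initial rates without delay. In inhibitor tests, vehicle samples must wait just as long as treated ones.

**3. When can he claim success?**

He can do so when mutant activity is repeatable and increases with processing and concentration, with both controls still negative. He should also show protein digestion with pepstatin present and verify on a gel that the parent matured and persisted. Neither full inhibition nor DCG-04 labeling is required.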